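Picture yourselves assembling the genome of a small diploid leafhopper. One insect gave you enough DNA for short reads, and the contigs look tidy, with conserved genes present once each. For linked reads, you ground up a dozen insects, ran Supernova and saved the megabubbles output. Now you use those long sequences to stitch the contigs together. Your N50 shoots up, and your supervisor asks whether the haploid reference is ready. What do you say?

Say, "Not yet." Predict from your most redundant input. That guide spells out both haplotypes, and stitching can install them as different loci, so expect many, even most, complete BUSCOs to be spuriously duplicated. Scaffolders vary, so run BUSCO before and after. Then get linked reads from one insect, export pseudohap2, and use just one pseudo-haplotype. Can you trust it straight away? No, spare alleles can linger. Look for duplicated BUSCOs, half-depth stretches, and more sequence than that insect's k-mers predict. If those point to haplotigs, purge and recheck before you scaffold.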